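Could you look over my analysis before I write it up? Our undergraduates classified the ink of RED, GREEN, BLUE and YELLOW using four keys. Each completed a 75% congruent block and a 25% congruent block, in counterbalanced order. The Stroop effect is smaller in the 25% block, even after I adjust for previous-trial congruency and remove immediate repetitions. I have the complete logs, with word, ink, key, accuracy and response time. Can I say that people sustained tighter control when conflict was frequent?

Not yet. A word retrieves the response made when it last appeared, and people are faster if that response is needed again. That appearance is often several trials back, beyond the reach of your adjustments.

With k colours and congruent proportion p, the responses match with probability p on congruent trials and (1 − p)/(k − 1) on incongruent trials. The gap is 2/3 in your 75% block and zero in the other, so retrieval alone could produce your result.

1. Return to the unfiltered logs. Within participant and block, find each word's most recent earlier occurrence, whatever its ink or lag.
2. Code `match` as +0.5 if the response then equals the response required now, and −0.5 otherwise. This is the crucial variable.
3. Code congruency as ±0.5 for the current trial (`cong`), previous trial (`prev_cong`) and last occurrence (`last_cong`).
4. Drop each word's first appearance per block, and trials with an error on the current trial, previous trial or last occurrence.
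5. Test whether block position moderates the congruency-by-block interaction. If so, analyse first blocks separately, as your counterbalancing permits.
6. Fit a multilevel response time model with `cong * block_type`. On the same trials, separately add `cong * prev_cong`, `match` and `cong * last_cong`, tracking the interaction and its confidence interval.
7. Fit the last two additions together, then drop each and compare fit. They represent retrieval of responses and of control states, which overlap and cannot be fully separated.

Adding `match` should shrink the interaction by about two thirds of the matching benefit. Results across labs are mixed, so check that in your data.

If the interaction vanishes, retrieving the latest episode suffices to explain it, although control could still appear in designs with unbiased diagnostic items. If some remains, your design cannot distinguish control from contingency learning.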